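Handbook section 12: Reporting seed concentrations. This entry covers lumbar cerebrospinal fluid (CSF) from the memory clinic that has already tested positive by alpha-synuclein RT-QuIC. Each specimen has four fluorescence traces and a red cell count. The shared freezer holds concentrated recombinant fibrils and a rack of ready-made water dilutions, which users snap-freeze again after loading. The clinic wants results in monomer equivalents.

A quick result from the shared rack could understate seed levels. Water dilutions can seed faster after one freezing and faster again after five, especially the weakest, which distorts the slope.

1. Dilute a single-use aliquot of concentrate on the day, and log freezing before and after dilution separately. Thioflavin T brightness cannot vouch for old tubes, because it can fall as activity rises.
2. Make standards in seed-negative CSF. Seeds in CSF show no obvious freezing shift, but CSF itself can hasten or inhibit seeding, depending on the laboratory.
3. Add one dose to water and to several donors' negative CSF, because donors can differ by hours.
4. Rerun specimens beside these and unseeded controls, which must stay flat. Score lags blind to avoid bias.
5. Fit lag = a − b × log10(C) where straight, and report C = 10^((a − lag)/b) as approximate, given the donor spread.
6. Flag red cells, since even invisible blood delays the signal.
7. Before practising with the rack, compare zero, one and five cycles, because the freezing evidence is thin. Until then, book the usual run length.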